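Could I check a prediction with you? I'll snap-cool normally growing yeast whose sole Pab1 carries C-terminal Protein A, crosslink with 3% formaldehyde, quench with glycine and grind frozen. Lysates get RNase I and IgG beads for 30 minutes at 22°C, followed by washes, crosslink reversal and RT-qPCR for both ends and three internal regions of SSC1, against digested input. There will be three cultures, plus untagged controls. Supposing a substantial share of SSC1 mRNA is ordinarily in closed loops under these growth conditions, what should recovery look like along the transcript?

Once RNase I has cut the message, a region is recovered only if it remains attached to Pab1. The 3′ end needs just a local crosslink, whereas the 5′ end needs the bridge through eIF4G to survive.

If you got a misleading result with clean controls, I would look first at that bridge being lost during cooling, fixation or digestion. Untagged cells and digested input would look normal, and the 3′ peak would still suggest success. However, rapid cooling and 3% formaldehyde are well suited to preserving such contacts. Partial loss is likely and will shrink the 5′ peak, but erasing a substantial looped population would require losing nearly all its bridges.

The tag could also hinder looping without showing in those controls. But eIF4G binds Pab1 through RRM2, well away from the C-terminus and separated from it by further domains and a flexible linker. Normal growth offers some additional reassurance, although it doesn't test that contact directly. Serious obstruction is unlikely.

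I would therefore expect a lopsided U: strongest recovery at the 3′ end, three low internal regions near untagged background, and a smaller 5′ peak above them. The low middle shows that the 5′ end isn't simply being carried along on uncut RNA. That peak may be modest, and the 5′/3′ ratio shouldn't be read as the fraction looped, because the indirect link is captured less efficiently.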